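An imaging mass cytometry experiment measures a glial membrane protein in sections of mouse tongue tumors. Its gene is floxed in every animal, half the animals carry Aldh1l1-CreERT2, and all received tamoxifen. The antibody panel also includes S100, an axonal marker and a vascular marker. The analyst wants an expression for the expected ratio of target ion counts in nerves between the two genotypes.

Background-subtracted counts scale approximately with bound antibody, summed over the cells in each pixel. Set the Cre-negative nerve signal to one, with Schwann cells contributing f and other sources contributing 1 − f.

Let r be the proportion of Schwann cells that lose both alleles. Only the share f × r stops being replenished. After time t, protein with half-life h retains 2^(−t/h) of its starting amount. Adding the unaffected and decaying shares gives:

Ratio = (1 − f × r) + f × r × 2^(−t/h).

Treating the driver as astrocyte-specific sets r to zero and predicts a ratio of one. That is the unsafe step, because Schwann cells in tumor-bearing tongue express Aldh1l1 and the driver can deplete a floxed protein in tongue nerves. Expect a ratio below one unless the protein is mainly non-glial or very long-lived.

Support comes from immunostaining of a single target and does not fix r. Add Aldh1l1 to the panel, check its overlap with S100, and ideally score a Cre reporter in SOX10-positive nerve cells. Calculate the observed ratio from per-mouse means within S100-defined regions.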